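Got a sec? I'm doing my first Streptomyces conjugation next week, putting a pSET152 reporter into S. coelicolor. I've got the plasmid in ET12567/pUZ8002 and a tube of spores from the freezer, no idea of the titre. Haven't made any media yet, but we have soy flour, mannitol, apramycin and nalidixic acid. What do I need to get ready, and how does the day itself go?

You'll also need agar, MgCl2, LB, 2xYT, kanamycin and chloramphenicol. Make MS agar with 20 g each of soy flour, mannitol and agar per litre of tap water, autoclave it twice, and add MgCl2 to 10 mM. Pour the plates several days ahead and leave them unbagged to dry, so that the mating mixture soaks in. Plate spore dilutions now, since you want about 10^8 per mating, and start a lawn in case you need more.

The night before, grow the donor in LB with apramycin (50 µg/mL), kanamycin (25) and chloramphenicol (25). In the morning, dilute it 1:50 and grow at 37 °C to an OD600 of 0.4 to 0.6, allowing for it being slow. Wash 10 mL twice in plain LB and resuspend in 1 mL. Meanwhile, heat the spores in 0.5 mL of 2xYT at 50 °C for 10 minutes and cool. Add 0.5 mL of donor, spin, resuspend in the residual liquid, and spread neat and diluted portions on well-dried MS plates. Include a spores-only control.

After 16 to 20 hours at 30 °C, gently overlay each plate with 1 mL of water containing 0.5 mg nalidixic acid and 1 mg apramycin. The nalidixic acid stock needs dilute NaOH to dissolve. Expect colonies in three to five days, then restreak on both antibiotics and confirm by PCR.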